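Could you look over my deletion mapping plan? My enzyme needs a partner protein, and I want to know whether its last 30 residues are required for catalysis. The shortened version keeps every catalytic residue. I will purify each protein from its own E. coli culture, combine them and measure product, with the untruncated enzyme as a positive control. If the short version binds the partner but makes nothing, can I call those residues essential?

Co-express the short version with its partner and purify them together before making that claim. The ExoS catalytic domain, made in E. coli, shows why. With its tail, it is activated by mixing with 14-3-3β. Without it, the domain binds but is inactive after mixing, yet works after co-expression. Your enzyme may differ, but neither binding nor your positive control would tell you. Compare the two preparations, matching strain, induction, enzyme concentration and partner excess, and include a co-expressed catalytically dead mutant. If only the co-expressed truncation works, report the residues as nonessential in vitro.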